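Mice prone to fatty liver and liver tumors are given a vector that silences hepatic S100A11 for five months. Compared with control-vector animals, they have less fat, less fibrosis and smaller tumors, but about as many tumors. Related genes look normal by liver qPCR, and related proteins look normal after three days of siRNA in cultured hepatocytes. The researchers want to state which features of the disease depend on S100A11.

The related proteins were examined only in short cultures, although the outcomes come from months of treatment in animals.

**Question 1. What measurement is missing, and how should it be made?**

The researchers need S100A10 protein levels in the treated livers. Sustained S100A11 knockdown can partly deplete it while qPCR and short cultures look reassuring.

They should measure S100A11 and S100A10 by western blot and RT-qPCR in the same livers, using paralog-specific antibodies and about eight mice per group. Each normalized value is divided by the control-vector mean. A fall in S100A10 protein alone suggests post-transcriptional loss, whereas a fall in both protein and mRNA suggests cross-targeting or transcriptional regulation. They should sample at about one month and at the endpoint, since knockdown can fade. Unchanged fat at the early point is no reason to stop.

**Question 2. If S100A10 is reduced, how does the reading of each outcome change?**

The fibrosis benefit may be inflated, because S100A10 loss can itself lessen scarring. That loss also promotes tumors in fatty liver, so similar counts could reflect opposing effects. Number and volume should be scored separately, and S100A11 cannot be declared irrelevant to tumor formation. The fat benefit could be either inflated or masked, since laboratories disagree about whether losing S100A10 improves or worsens steatosis.

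**Question 3. What should the researchers then add and report?**

They should add an S100A10-only knockdown group, ideally with matched depletion, and report which way steatosis moves in their model. Its effect cannot simply be subtracted, because the two losses may interact. To test attribution, they should restore S100A10 to control levels during S100A11 knockdown and try a second shRNA.

Until S100A10 is shown to be preserved or restored, the outcomes belong to the treatment as a whole. The depletion has limited support and masking remains a hypothesis, so both need checking in their own mice.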